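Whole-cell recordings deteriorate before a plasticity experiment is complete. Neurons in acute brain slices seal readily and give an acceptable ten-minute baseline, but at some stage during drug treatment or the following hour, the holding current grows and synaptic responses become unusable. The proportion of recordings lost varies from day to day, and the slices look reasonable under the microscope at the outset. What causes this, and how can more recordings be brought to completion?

My best bet is that the treatment is injuring the cells, particularly if it is NMDA or another excitatory drug. Slices that look fine can differ in their tolerance of calcium loading, which would explain the bad days. Mechanical disturbance during solution changes comes next, followed by marginal slices or internal solution.

To separate these, interleave treated recordings with sham switches between two reservoirs of ACSF, following the holding current, access resistance and cell image. Losses only after drug, especially with swelling, implicate the treatment. An abrupt leak at either switch, or movement of the pipette, is mechanical. Gradual decline in both groups points to the preparation.

If the drug is responsible, shorten the exposure first. For NMDA, start at 20 µM for three minutes and try two minutes or 10 to 15 µM, checking that plasticity survives. Perfuse at 2 to 3 mL/min, hold the temperature at 30 to 32 °C, and time a dye through the system, because slow washout can greatly extend the dose. Even brief NMDA can leave some adult hippocampal neurons permanently depolarised, so if that is your preparation, try following it immediately with five minutes of the antagonist APV at 100 µM to block what lingers. Use a fresh slice after every application.

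For mechanical losses, match the temperature and gassing of the solutions, add a bubble trap, steady the bath level and anchor the slice and headstage cable. A pipette parked in the bath should move no more than a couple of micrometres in an hour.

If untreated cells also fade, use NMDG protective recovery for adult tissue, rest slices for an hour and choose cells at least 50 µm deep. Thaw fresh internal daily, keep it on ice, and check that it is pH 7.2 to 7.3 and about 10 to 20 mOsm below the ACSF.

Set exclusion limits beforehand, such as access below 25 MΩ and changing less than 20%, and report losses by group, since the survivors may be a biased sample. If the yield stays poor, field recordings will give you the time course, or you can treat slices first and patch afterwards.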